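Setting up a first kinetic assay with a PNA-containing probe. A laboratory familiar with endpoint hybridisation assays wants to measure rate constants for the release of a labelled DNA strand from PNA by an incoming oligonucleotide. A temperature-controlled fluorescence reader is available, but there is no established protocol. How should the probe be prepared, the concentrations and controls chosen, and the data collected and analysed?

Use a quenched probe under pseudo-first-order conditions, with the incoming strand in at least tenfold excess. A convenient design has a quencher on the PNA beside the DNA's fluorophore, so release increases fluorescence. Give the PNA a ten-base toehold for prompt release. Unlike all-DNA displacement, the rate keeps rising beyond six bases, probably because strong PNA–DNA pairs are hard to displace. Even with ten, about 10⁵ M⁻¹s⁻¹ is optimistic for incoming DNA at 37°C in 300 mM NaCl, so plan for severalfold less. Sequence, salt and labels may shift this, and RNA can be much faster.

Warm the PNA stock to 60°C for 10 minutes and quantify all strands by absorbance, correcting for labels. Anneal 1 µM labelled DNA with 1.1 to 1.2 µM PNA, cooling from 90°C over an hour. Confirm duplex formation by quenching or native PAGE. A workable buffer is 10 mM phosphate, 100 mM NaCl, pH 7.4, with 0.01 to 0.05% Tween 20 to limit adsorption.

Start with 10 nM probe and 100, 200, 400, 800 and 1,600 nM incoming strand, in triplicate, using 100 µL in black non-binding plates. With a ten-base toehold, the highest concentrations may be too fast for manual mixing. Include buffer alone, probe alone for leakage, probe with scrambled strand, and free labelled DNA for bleaching. Probe annealed with a large excess of incoming strand provides the full-release reference, which matters because slow traces can look finished.

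Equilibrate the plate and solutions at 25 or 37°C, fix the gain with the reference below saturation, and record a baseline. Add the incoming strand, mix, and note each well's delay before its first reading. Pilot one well at 100 nM first, reading every 15 seconds for at least an hour and expecting minutes to tens of minutes for release. Then aim for at least ten points in the first half-life and continue for five half-lives, sealing long runs. If much of the rise is missed, use an injector, lower all concentrations or move to stopped flow. If it is too slow, raise the incoming concentration or lengthen a short toehold to ten bases.

Fit each trace to a single exponential with a free amplitude and offset, and inspect the residuals. The slope of observed rate against incoming concentration is the second-order rate constant. A plateau in that plot suggests a limiting unimolecular step, while endpoints that rise with concentration suggest reversible exchange, and both need a fuller model. Repeat with independently annealed probe to estimate uncertainty, and report temperature and salt alongside the result.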